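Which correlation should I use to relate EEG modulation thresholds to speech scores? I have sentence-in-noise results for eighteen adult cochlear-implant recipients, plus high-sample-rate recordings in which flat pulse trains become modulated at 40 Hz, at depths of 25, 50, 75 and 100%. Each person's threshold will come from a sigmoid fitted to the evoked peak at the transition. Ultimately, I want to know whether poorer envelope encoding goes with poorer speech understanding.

These recordings arise from three sources: a brief cortical reaction to the transition, sustained neural locking to the envelope, and the implant's electrical artifact. Your sigmoid uses the first, which is commonly missing below full depth even in people who encode the modulation. You would be correlating speech with inflated or arbitrary numbers.

Build your predictor from the second source, the steady-state response. Use the opposite mastoid referenced to Cz, and interpolate over each pulse artifact before filtering. Verify everyone with full-depth runs at 34, 37, 40 and 43 Hz. Plot unwrapped phase lag in degrees against frequency and divide the slope by 360. Expect 0.030–0.050 seconds from the brain and roughly zero from the device. List contaminated people as unmeasurable, without ranking them as poor encoders.

Next, run Hotelling's T² on the 40-Hz Fourier coefficients of about 200 two-second modulated segments per depth, and take each person's shallowest significant depth.

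Kendall's tau-b accommodates the resulting ties. Keep the correlation exploratory, because these depths are coarse upper bounds that have not been validated against perception.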